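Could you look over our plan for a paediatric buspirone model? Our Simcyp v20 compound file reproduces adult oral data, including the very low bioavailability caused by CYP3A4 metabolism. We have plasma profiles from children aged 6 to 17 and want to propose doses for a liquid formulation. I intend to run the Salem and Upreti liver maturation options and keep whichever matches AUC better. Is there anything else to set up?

Yes, set the intestine yourself. In v20, Salem (profile 1) brings a gut CYP3A4 curve that starts below adult levels, while Upreti (profile 2) brings no gut ontogeny. Your comparison would therefore change two organs. Most absorbed buspirone is lost in the gut wall, so too little enzyme there inflates AUC and can discredit a reasonable liver function.

1. Run each liver option with three explicitly entered gut curves: maturing, flat and Upreti. For the last, copy Upreti's hepatic parameters into the intestinal ontogeny. Hold CYP3A5 ontogeny fixed.
2. Export both organs' enzyme abundance, the fraction escaping gut metabolism and clearance by age to confirm what changed.
3. Calculate FE = predicted/observed for AUC, Cmax and trough. Summarise each as 10^mean(|log10 FE|), where up to 2 is acceptable and up to 1.25 is good.
4. Regress FE on age, and favour low error with a slope near zero.

Upreti in both organs may fit best, but its support comes from limited tacrolimus data and other labs' findings are mixed, so let your profiles decide. If the better liver option changes with the gut curve, report that your data cannot identify hepatic maturation.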